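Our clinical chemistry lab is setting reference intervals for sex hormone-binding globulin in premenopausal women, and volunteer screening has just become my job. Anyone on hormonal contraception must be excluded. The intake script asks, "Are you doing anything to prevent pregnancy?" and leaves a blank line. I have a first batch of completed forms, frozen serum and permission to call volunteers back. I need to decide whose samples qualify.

I can't treat a blank line as proof of no hormones. Open questions miss substantial modern use, and in some populations naming implants and injectables doubles their reports. Someone who answered "condoms" might also have an implant.

So I'll call everyone. I'll repeat the open question for the month before her blood draw, then describe each unmentioned method and get a yes or no, storing those answers separately. Any hormonal use excludes the sample.

Would the calls mostly turn up withdrawal and periodic abstinence? I shouldn't expect that. Using changes in the modern-only, traditional-only and combined shares, the modern gain is ΔM + ΔC. That tends to beat the traditional gain under most-effective-method coding (ΔT) and can rival it when everything counts (ΔT + ΔC).

The evidence is inconsistent across labs, and our volunteers may differ, so I'll tally how many eligibility decisions change in this batch. A prompted yes can also be wrong. I'll ask for insertion or injection dates and compare callers before finalizing the list.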